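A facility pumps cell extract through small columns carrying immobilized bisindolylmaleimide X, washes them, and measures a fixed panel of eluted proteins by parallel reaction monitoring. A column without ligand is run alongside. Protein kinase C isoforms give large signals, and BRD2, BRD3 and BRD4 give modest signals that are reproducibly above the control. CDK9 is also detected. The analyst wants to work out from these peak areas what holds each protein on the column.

Begin with the routes into the eluate. For any protein, approximately,

signal = B + D + P,

where B is matrix background, D is direct ligand binding, and P is carriage by a partner. Subtracting the ligand-free column leaves D + P.

Calling BRD4 a CDK9 passenger assumes D = 0. That is unjustified, because kinase inhibitors can fill acetyl-lysine pockets without an obvious mimic, and CDK9 can bind such columns independently.

Now consider BRD2 and BRD3. They lack BRD4's CDK9-recruiting C-terminal motif but have similar bromodomains. Carriage through that motif predicts BRD4 alone, whereas pocket binding predicts all three. All three are indeed enriched by diverse ligands, including VI16743 and, more weakly, bisindolylmaleimide X. The provisional assignment is therefore putative direct binding through bromodomains.

Enrichment cannot prove P = 0, so vary the terms with separate competitor titrations. Free ligand removes both D and P and cannot distinguish them. A selective CDK9 inhibitor removes CDK9-dependent P, so signal that tracks the kinase is indirect. Signal that survives this treatment but falls with a BET inhibitor supports D.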